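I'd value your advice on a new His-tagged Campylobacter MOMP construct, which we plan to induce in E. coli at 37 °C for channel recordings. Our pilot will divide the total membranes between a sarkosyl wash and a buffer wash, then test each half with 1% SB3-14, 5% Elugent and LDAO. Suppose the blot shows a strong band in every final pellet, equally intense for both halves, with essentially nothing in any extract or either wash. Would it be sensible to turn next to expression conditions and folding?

Yes, with that result you should work on expression and folding.

There is a situation in which an insoluble pellet misleads. MOMP exported in E. coli with a TamA signal peptide at 25 °C resists SB3-14, LDAO and octyl-POE after a sarkosyl wash, yet comes out of untreated membranes much better in 1% SB3-14 or 5% Elugent. Someone who saw only the washed sample could abandon a useful construct.

Your buffer half already answers that concern. It never meets sarkosyl, and it still releases nothing into the two detergents that should work. The empty wash also shows that you are not discarding a soluble population. Whatever is keeping your protein in the pellet, omitting sarkosyl will not rescue it, so proceed in the ordinary way.

1. Sequence the construct, confirming the reading frame, signal peptide and junctions.
2. Grow small cultures at lower temperatures, including 25 °C, and at several inducer concentrations. Slower synthesis often gives export and membrane insertion a better chance.
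3. Include C43(DE3) as a host and a version carrying the TamA signal peptide, since that combination can produce folded MOMP.
4. Lyse equal masses of cells and spin at low speed. Keep this pellet for the blot, because inclusion bodies mostly collect there.
5. Ultracentrifuge the supernatant to collect total membranes. Extract them overnight at 4 °C in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent, then spin at 100,000 × g for an hour.
6. Blot equal shares of the low-speed pellet, extract and final pellet. Rank the cultures by the amount in the extract.
7. Nickel-purify the best candidates and look for trimers by gel filtration before recording channels.

Put your next round of effort into the expression screen, and scale up the condition that supplies the most soluble trimer.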